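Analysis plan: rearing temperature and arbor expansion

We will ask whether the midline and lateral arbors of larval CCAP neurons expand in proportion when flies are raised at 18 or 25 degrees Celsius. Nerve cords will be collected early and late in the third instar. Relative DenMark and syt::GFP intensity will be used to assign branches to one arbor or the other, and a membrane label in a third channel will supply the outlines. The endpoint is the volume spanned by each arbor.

Branches will be assigned to the midline arbor where DenMark is strong and syt::GFP sparse, and to the lateral arbor where syt::GFP is bright. An analyst unaware of rearing temperature will check the assignments against position and measure each volume from the membrane channel.

We considered whether this assignment needs further support. The midline arbors make clear-vesicle output synapses despite their sparse syt::GFP, so a study locating outputs would need nsyb::GFP, peptide staining and ultrastructural confirmation. Our endpoint is size, however, and the marker pattern serves only as a landmark. None of our inferences requires either arbor to lack output, and both will be reported under their anatomical names.

Log volume will be modelled with arbor, stage, temperature and their interactions as fixed effects, and larva as a random effect. The arbor-by-stage term will test for disproportionate growth, and the three-way term will test whether temperature alters it. We will proceed with DenMark and syt::GFP as the only compartment markers.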